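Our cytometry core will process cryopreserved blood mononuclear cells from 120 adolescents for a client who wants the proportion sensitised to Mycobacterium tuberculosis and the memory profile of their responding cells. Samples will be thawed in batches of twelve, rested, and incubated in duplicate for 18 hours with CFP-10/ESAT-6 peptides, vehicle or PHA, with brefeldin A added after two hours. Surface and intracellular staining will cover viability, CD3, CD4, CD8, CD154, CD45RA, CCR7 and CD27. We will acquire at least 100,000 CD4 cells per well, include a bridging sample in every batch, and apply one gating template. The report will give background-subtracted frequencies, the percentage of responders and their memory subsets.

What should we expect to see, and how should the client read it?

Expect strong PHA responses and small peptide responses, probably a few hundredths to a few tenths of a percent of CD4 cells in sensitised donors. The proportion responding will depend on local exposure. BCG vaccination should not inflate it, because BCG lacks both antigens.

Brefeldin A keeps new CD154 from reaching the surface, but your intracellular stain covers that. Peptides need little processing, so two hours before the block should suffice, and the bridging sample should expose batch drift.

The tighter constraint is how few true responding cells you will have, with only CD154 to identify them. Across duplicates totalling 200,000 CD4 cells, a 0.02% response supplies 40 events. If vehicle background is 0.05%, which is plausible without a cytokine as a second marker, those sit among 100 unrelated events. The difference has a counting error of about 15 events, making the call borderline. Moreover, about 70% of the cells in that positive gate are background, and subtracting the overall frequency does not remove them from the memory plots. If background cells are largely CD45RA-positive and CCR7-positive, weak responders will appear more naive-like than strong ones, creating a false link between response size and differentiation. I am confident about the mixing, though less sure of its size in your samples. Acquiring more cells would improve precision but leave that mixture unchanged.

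Before calling anyone sensitised, we also need to ask how often this readout is positive in people who are not. Vehicle wells cannot say, since they omit any non-specific activation caused by the peptides. Experimental work has suggested something here that counting statistics would not: overnight CD154 can flag a large share of people with negative interferon-gamma release assays, while cytokines separate the groups much better. This has limited support and laboratories disagree, so check it on a small set of release-assay-negative and positive adolescents from the same population.

I would put IFN-γ, TNF and IL-2 into the panel before thawing the cohort. Define a responder by cells expressing any of these, at threefold background or more and significant after correction for multiple testing. Expect those cells to be mainly CD45RA-negative memory cells. The client can take that responder rate as detectable sensitisation, but CD154 alone gives neither a prevalence nor a minimum, and its memory profile may not be tuberculosis-specific.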